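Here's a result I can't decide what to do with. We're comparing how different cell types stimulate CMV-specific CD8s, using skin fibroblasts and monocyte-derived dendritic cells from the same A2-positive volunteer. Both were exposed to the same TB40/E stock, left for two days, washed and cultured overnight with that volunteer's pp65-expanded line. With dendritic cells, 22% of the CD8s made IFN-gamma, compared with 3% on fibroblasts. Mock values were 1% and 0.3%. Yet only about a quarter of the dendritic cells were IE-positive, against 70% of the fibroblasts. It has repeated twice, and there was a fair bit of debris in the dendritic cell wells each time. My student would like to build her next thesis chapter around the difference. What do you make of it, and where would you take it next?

My best bet is that uninfected dendritic cells are doing most of the presenting. They can cross-present pp65 from debris and the inoculum's virions and dense bodies, while infected fibroblasts lose class I through US2, US3, US6 and US11. Better costimulation may add to the gap. That is well-trodden ground, so I'd give her a month of controls before committing a chapter.

Start with live virus, UV-inactivated virus and mock on both cell types, co-staining for IE and HLA-A2. If UV virus works as well on dendritic cells, input antigen is enough. Include a peptide titration on uninfected cells (1 pM to 1 µM) to measure how much better they stimulate anyway. Check your stock too, since TB40-BAC4 derivatives lack US2 through US6. Even those can leave fibroblasts invisible to A2/pp65 T cells added at two days, probably because US11 is enough when pp65 supply is modest. This varies between labs, so also try adding the line earlier, with pp65-rich AD169 as a fibroblast positive control.

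Next, feed dendritic cells washed, UV-treated, infected A2-negative fibroblasts. A response while the dendritic cells remain IE-negative demonstrates cross-presentation. To test direct presentation, sort infected from bystander cells using a reporter virus with intact evasion genes. An IE1-specific line would help, as virions carry very little IE1.

If purified infected dendritic cells still beat infected fibroblasts by more than peptide sensitivity explains, she has a promising chapter on cell-specific evasion. If bystanders account for it, she has a useful figure.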